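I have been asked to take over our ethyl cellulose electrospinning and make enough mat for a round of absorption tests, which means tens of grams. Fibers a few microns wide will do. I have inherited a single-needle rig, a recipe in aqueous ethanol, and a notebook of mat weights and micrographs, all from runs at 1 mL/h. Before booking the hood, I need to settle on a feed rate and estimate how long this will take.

My instinct is to raise the feed until spinning deteriorates, but that would strand me below 10 mL/h. This solution can recover at 100–150 mL/h, where the cone withdraws into the needle and the jet steadies. I should expect porous, bead-free fibers, more uniform than our present ones, at about a hundred times the output. Fast flow probably outruns tip drying, and ethanol loss may solidify the polymer before it lands.

I will use 20% polymer (10 mPa·s grade) in 8:2 ethanol/water by weight, spinning downward from a 22 G needle at 15 kV across 20 cm. I need the hood running, the collector grounded, and a pump that tolerates the back pressure.

Then I will run 1, 10, 30, 60, 100, and 150 mL/h, however ugly the middle looks. Each ten-minute collection gets vacuum-dried, weighed, and examined by electron microscopy. I will keep the fastest rate that repeatedly gives a steady jet and separate, bead-free fibers.

The evidence covers only one formulation and apparatus, so I will promise no delivery date until I have screened ours.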